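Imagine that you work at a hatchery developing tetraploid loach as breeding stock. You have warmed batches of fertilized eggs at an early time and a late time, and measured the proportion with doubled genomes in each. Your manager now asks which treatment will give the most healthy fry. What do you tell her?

You cannot tell yet. Health depends on the stage heated, and neither doubling rates nor which cleavage stalls will reveal it. Zebrafish tolerate heat best for about two minutes between pronuclear fusion and first prophase, around 18 minutes at 28 °C. Their two standard shock times fall on either side and miss it. Whether loach share that window needs testing. So stain embryos to find when fusion ends, heat siblings at two-minute intervals around it and at your original times, and count healthy, confirmed tetraploids per egg treated.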